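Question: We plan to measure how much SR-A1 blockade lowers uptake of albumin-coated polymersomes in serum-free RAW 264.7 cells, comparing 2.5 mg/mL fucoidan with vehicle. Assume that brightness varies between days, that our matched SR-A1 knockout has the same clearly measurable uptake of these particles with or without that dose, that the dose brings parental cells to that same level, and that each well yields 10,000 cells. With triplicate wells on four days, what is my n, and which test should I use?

Best answer: Before choosing a test, make sure that a difference obtained with one blocker means what you want it to. It misleads when the blocker also moves the readout by another route. Saturating fucoidan can do that in these cells, where it increases uptake of bare polymersomes and so can conceal receptor blockade.

However, an action that bypasses SR-A1 would still show without SR-A1. You specify that the same dose does nothing to uptake of the same particles in your knockout, and that it brings parental cells to the knockout's level, so the ordinary comparison stands.

Your n is four. Subtract cell-only background from each well's median fluorescence, average the triplicates, and run a paired t-test on the logged values, pairing fucoidan with vehicle by day. Report the geometric mean ratio and its confidence interval.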